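## A pancreatic promoter can reach the lung

In transgenic mouse embryos, a supposedly pancreas- and gut-specific promoter, driving a growth factor that lung responds to, is also active in lung. Expect enlarged, malformed lungs in about half of founders, sometimes in only one lobe, and deaths around birth. Collecting only the promoter's published domain misses this, and sampling one piece of lung can give a false negative. Treat lung as an expected expression site, never as a negative control.

Normal lung buds stain weakly and briefly for the promoter's endogenous protein. The promoter is likely active in these early progenitors, with the growth factor keeping the transgene on by maintaining them. The promoter fragment could instead lack repressor elements and be active whatever its cargo. The following approach works either way.

## Collecting and testing

Collect embryos at E14.5 or E18.5, and keep every founder's lungs alongside pancreas, stomach and duodenum. Look for enlarged lobes and widely spaced terminal branches at E18.5. Process each lobe separately.

Secreted protein spreads, so confirm local production with transgene-specific RT-PCR and in situ hybridization. Section at several levels, because the strongest expression is in isolated cells or small clusters. Co-staining for the cargo and the promoter's endogenous protein shows overlap, but cannot distinguish maintained from newly induced expression.

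Use nontransgenic littermates as negatives. Normal-looking transgenic lobes may have been exposed earlier, even if they lack detectable transgenic protein.

An effect with frequency p appears at least once among n founders with probability 1 − (1 − p)^n, so five founders give about a 97% chance when p is one half.

## How far it holds

This holds for the roughly 4.5 kb Pdx1 promoter driving FGF10 in founder mouse embryos. The published domain remains a good guide to where expression occurs, but does not establish that other organs are negative.

If you use another promoter or cargo, or need another organ to be negative, run transgene-specific RT-PCR on each subdivision of developmentally related organs from several founders, with littermate and no-RT controls. Treat a positive organ as exposed and localize the signal, and read negative results both early and late as no detectable local production, which does not exclude exposure to secreted protein.

To choose organs for that check, first try listing those that respond to the cargo and staining their buds for the promoter's endogenous protein, around E12.5 for lung. Keep responsive organs even if they do not stain, since this screen misses a leaky fragment.

By default, collect before birth, sample every lung lobe from every founder, and compare with nontransgenic littermates.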